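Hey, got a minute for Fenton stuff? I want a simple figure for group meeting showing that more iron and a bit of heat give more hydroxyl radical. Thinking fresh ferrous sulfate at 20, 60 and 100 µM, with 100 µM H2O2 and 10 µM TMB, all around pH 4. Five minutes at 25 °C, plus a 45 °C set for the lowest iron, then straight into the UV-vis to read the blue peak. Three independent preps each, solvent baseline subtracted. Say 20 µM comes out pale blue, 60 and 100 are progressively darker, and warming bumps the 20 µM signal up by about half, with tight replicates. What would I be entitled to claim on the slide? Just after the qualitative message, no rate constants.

Sure. The blue peak near 652 nm is oxidized TMB, so a darker sample means more oxidation during your five minutes. Ferrous iron and peroxide at pH 4 give you ordinary Fenton chemistry, and both more iron and more heat should speed it up. With 100 µM peroxide, the iron reacts over roughly minutes, so a five-minute reading is well placed to show those differences.

The question I'd ask myself is whether the peroxide could be turning the TMB blue on its own, since it is an oxidant and a solvent baseline wouldn't remove that contribution. To matter, the direct reaction would have to make appreciable colour within five minutes. But uncatalysed peroxide oxidizes TMB very slowly, which is why ELISA substrate can hold the two together, typically at considerably higher concentrations than yours, and stay essentially colourless until it meets peroxidase. Your peroxide is also the same in every tube, so it couldn't create a trend that follows the iron. Warming will speed the direct reaction somewhat, but a few times a negligible rate won't account for a 50% increase in a visible signal. I wouldn't worry about it.

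For the figure, plot mean absorbance with the three individual preps shown for each iron concentration, and put the 45 °C result next to its 25 °C partner. Label the axis as oxidized TMB absorbance, since that is your indirect readout of radical production, and attach the 50% to that signal at 20 µM iron, the one concentration you warmed.

With those results, you can give the qualitative message you wanted: "Fenton activity increases with Fe(II) from 20 to 100 µM, and warming from 25 to 45 °C raises the TMB signal by about half at 20 µM, consistent with more iron and mild heat generating more hydroxyl radical."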